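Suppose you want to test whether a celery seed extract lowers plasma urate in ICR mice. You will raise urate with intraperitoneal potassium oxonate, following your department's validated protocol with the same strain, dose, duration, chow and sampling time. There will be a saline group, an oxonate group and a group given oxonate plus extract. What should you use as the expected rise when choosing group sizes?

Use the rise from the department's protocol. Some of you will hesitate, remembering that oxonate can disappoint in this strain. It does so when chow-fed ICR mice get it alone by gavage, at 1.5 g/kg twice a day for one to three days. Four hours after the last dose, there is no detectable increase in plasma urate. Someone who carries an injection result over to that schedule can lose the experiment, and giving inosine as well is one way to obtain a modest increase there.

But look at our route. We are injecting, and we are repeating a validated procedure in every respect that matters: strain, dose, duration, diet and the hour of the bleed. Its effect size therefore applies, and we have no reason to bring in inosine.

So decide what fraction of that rise the extract must remove to be interesting, take the protocol's standard deviation, and do your ordinary power calculation. Oxonate results vary among laboratories, and your saline group lets you confirm the rise in your hands. Then run the injections as written.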